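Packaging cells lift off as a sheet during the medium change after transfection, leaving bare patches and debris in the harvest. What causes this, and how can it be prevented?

The usual cause is an overconfluent monolayer meeting a rough or cold medium change. 293T cells grip weakly, and once they form a continuous sheet, one lifted edge peels away the rest.

- Seed fewer cells, aiming for about 70% confluence at transfection.
- Use medium at 37°C, add it slowly down the wall, and skip the PBS wash. Handle one or two dishes at a time, leaving a little medium behind so they never dry.
- Coat dishes with poly-D-lysine at 50 to 100 µg/mL for an hour, then rinse well. This is often the most effective single fix.
- If cells round up before the change, suspect transfection toxicity. Reduce the DNA and reagent, or change the medium after about six hours.
- If you see large syncytia, the envelope is fusing the cells, as BaEV-Rless does. Coat the dishes, try less envelope plasmid and harvest earlier.

To tell these apart, give an untransfected dish the same medium change. If it also lifts, the problem is density or handling. If peeling persists, thaw low-passage cells and test for mycoplasma, or omit the change if your transfection reagent allows it.

The current harvest may still be usable. Spin it at 500 g for five minutes, pass it through a 0.45 µm PES filter and titre it before use.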